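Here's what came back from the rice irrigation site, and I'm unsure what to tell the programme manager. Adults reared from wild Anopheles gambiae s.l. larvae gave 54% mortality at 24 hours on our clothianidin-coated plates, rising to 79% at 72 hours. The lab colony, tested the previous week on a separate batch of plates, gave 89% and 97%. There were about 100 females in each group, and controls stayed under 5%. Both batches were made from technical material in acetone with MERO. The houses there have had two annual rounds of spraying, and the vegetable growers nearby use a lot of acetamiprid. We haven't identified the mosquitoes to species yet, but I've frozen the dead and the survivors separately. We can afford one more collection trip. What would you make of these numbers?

I'd tell the manager: "We have a warning sign of reduced clothianidin susceptibility, but resistance isn't confirmed and this doesn't show that spraying is failing. We should retest and meanwhile review rotation options."

The gap exceeds sampling noise, but the groups were tested in different weeks on different plates, and coating batches can vary that much. Clothianidin on plates can be much weaker than in bottles and more sensitive to MERO concentration, so check that both batches had the same level, and use bottles for the resistance call. Even the colony fell just short of 98%. Both spraying, if it included clothianidin, and acetamiprid use could be selecting for resistance, but these data can't separate them.

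1. Identify the frozen mosquitoes by PCR first. If survivors cluster in one species, that changes the interpretation and where you collect.
2. Get the WHO bottle assay working with your colony before travelling. Use 4 µg clothianidin per bottle with 800 ppm MERO, a one-hour exposure and a 24-hour reading.
3. Collect from many breeding sites to avoid testing siblings, aiming for 300 to 400 adult females.
4. Test at least 100 wild and 100 colony females, aged three to five days, on the same day and bottle batch, with controls. Follow them to 72 hours and identify them afterwards.

With valid controls and colony mortality of at least 98%, wild mortality below 90% at 24 hours confirms resistance, while 90 to 97% needs a repeat. Use spare females in cones on the actual spray product, which speaks more directly to the manager's decision.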